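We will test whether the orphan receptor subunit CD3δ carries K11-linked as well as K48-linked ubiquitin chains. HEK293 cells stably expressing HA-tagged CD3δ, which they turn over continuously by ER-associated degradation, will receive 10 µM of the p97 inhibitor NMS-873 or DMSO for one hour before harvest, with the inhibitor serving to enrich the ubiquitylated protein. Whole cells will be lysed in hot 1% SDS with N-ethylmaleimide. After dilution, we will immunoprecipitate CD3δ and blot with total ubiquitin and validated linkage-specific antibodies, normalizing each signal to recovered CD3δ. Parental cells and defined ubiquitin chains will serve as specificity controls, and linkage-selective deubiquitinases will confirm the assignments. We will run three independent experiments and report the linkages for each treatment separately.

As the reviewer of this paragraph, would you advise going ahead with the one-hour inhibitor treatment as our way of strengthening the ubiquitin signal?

The ATPase p97 acts after CD3δ has been ubiquitylated, pulling it from the ER membrane for delivery to the proteasome. Inhibiting it should therefore hold the protein in the modified state the authors want to detect. Because these cells make and degrade CD3δ continuously, fresh substrate should keep entering that pool throughout the hour.

The gain would not continue indefinitely. A prolonged block ties up free ubiquitin, dampens translation through ER stress, and gives deubiquitinases time to trim stalled chains, so the signal could level off or fall. NMS-873 can also impair mitochondrial ATP production, and ubiquitin activation needs ATP. However, one hour is a short exposure, and HEK293 cells in ordinary glucose medium can draw on glycolysis. I expect accumulation to dominate at this dose and time.

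An apparent loss of signal could arise if the authors sampled only the cytosol, since the inhibitor keeps CD3δ in the membrane. Lysing whole cells in hot SDS removes that concern. It also strips away ubiquitylated partners that might be mistaken for CD3δ, while heat and N-ethylmaleimide protect the chains after harvest. Normalizing to recovered CD3δ accounts for differences in the amount precipitated.

The most substantial remaining risk is that stalling changes the chains themselves. Longer residence near the ligases could favor extension or branching, making K11 linkages more prominent than they are during normal turnover. Yet the question is whether those linkages are present, and the authors will report the DMSO and inhibitor results separately. A K11 signal in both would support its presence during ordinary degradation, while a signal seen only with NMS-873 would establish it under p97 inhibition. The defined chains and selective deubiquitinases address the possibility that abundant K48 chains merely cross-react with the K11 antibody.

I advise going ahead with the one-hour treatment as written, and I am reasonably confident that it will strengthen the signal.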